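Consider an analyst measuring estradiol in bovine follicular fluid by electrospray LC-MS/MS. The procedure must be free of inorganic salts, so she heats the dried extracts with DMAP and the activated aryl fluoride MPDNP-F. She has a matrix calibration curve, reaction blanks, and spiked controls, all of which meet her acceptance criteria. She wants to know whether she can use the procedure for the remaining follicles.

A hasty verdict against DMAP would send this analyst off to redevelop a sound assay. That base is a concern when estradiol's phenol reacts with a sulfonyl chloride. Used alone in place of carbonate buffer, it can cost roughly a third of the product with dansyl chloride and over half with pyridine-3-sulfonyl chloride. An isotopic standard keeps the calculated concentration right, but the quantification limit still rises. For those reagents, quinuclidine in acetonitrile is the better first choice, although the evidence is slim enough to warrant checking absolute peak areas against a carbonate reaction.

Her reagent, however, is an activated aryl fluoride. It labels the phenol by nucleophilic aromatic substitution, and DMAP promotes this reaction between MPDNP-F and estradiol. Quinuclidine also works, but its advantage in sulfonylation gives her no reason to change.

She should therefore keep DMAP and process the remaining follicles. As in any batch, she includes calibrators, blanks, and controls, sends the early-eluting base to waste, and reports concentrations within the range established in matrix.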